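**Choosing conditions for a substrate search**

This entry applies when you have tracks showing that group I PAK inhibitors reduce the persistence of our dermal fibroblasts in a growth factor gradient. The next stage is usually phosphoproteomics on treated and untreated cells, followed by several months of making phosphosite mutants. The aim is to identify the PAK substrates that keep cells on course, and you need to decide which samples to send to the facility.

First establish that lost phosphorylation explains the phenotype. Inactive PAK may act as a scaffold that raises PI3K signalling, whichever kinase inhibitor you choose.

1. Compare inhibitor with vehicle for phospho-AKT/total AKT, spreading and cortactin rings (at least 100 cells per replicate). Reports conflict, and some cancer lines lose phospho-AKT, so we need our own measurements.
2. Track cells given vehicle, PAK inhibitor, 10 µM LY294002 or both an hour beforehand, with and without a gradient. Blocking PI3K can restore fibroblast persistence.
3. Divide net displacement by path length over matched durations, then subtract each no-gradient value. This isolates the gradient's contribution.
4. Confirm that the response survives LY294002 alone, and that the combination suppresses excess signalling while keeping PAK inhibited. Otherwise the outcome cannot be interpreted.
5. If co-treatment rescues the response, reconsider the search, because cells can then respond without PAK catalysis. If a deficit remains against LY294002 alone, a substrate is plausible. Submit all four treatments and prioritise sites that still fall with PI3K blocked, since others may reflect PI3K-driven remodelling.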